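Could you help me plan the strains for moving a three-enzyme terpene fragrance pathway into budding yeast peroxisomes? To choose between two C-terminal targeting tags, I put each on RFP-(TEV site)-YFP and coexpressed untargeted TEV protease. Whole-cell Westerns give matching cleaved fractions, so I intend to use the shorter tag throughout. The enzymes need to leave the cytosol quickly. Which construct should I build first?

Your bands pool cuts made before import with any made afterwards, since TEV probably enters peroxisomes bound to its substrate. Matching lanes can conceal a roughly tenfold difference in import before cleavage, so settle the tag before building.

Image both reporters at one protease level that leaves measurable RFP in both compartments. Early cutting strands RFP in the cytosol, while late cutting leaves it peroxisomal. Calculate f = Bv/(Bv + 1 − v), where B is background-corrected peroxisomal over cytosolic mean RFP brightness and v is the peroxisomal volume fraction, about 0.0085. Build with the tag giving higher f.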